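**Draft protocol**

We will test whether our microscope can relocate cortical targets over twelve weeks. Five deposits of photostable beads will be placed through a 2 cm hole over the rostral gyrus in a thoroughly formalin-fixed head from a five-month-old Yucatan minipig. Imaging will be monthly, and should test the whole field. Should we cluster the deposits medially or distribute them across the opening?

**Comments**

Bleaching is the obvious worry, but the beads are photostable and only their positions matter.

The draft also assumes that repeated visits cover the same ground. If coverage wanders, apparent changes may just reflect location, as when survey ships record cooling in a warming ocean, probably because their routes drift.

In a living pig of this age, skull remodeling hides lateral cortex within 1–3.5 months, and the microscope might be blamed for losing those targets. That process requires living bone. A fixed skull cannot remodel, so the distributed layout is the better test.

1. Place one deposit centrally and four around it, leaving clearance for the objective.
2. Record their coordinates at the first session.
3. Return to all five each month and measure the positioning error.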